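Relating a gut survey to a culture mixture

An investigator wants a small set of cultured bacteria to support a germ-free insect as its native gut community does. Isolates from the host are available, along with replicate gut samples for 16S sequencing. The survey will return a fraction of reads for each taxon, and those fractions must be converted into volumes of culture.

Reads arise from templates. Ignoring extraction and amplification bias, two taxa give

read ratio = cell ratio × ratio of templates per cell.

Mixing suspensions of equal viable density by read share makes that read ratio the inoculum's cell ratio. The recipe is therefore wrong by the ratio of templates per cell.

RNA seems attractive because DNA includes dead cells, but its templates are ribosomal RNA molecules, whose number depends strongly on taxon and growth state. A taxon with ten times its neighbour's ribosomes would be supplied at ten times the proper ratio. This can inflate the leader or change which taxon leads. The host may not correct the imbalance, and survival can fall below that of germ-free insects.

Gene copies per cell generally vary less, so survey DNA by default and calculate

strain volume = total volume × mean DNA abundance ÷ summed means of chosen members.

Copy-number and dead-cell errors remain, and the practical evidence is sparse and inconsistent between labs. Check survival and weight in replicate dishes against natural-community and germ-free controls, and reduce the dominant member first if the mixture disappoints.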